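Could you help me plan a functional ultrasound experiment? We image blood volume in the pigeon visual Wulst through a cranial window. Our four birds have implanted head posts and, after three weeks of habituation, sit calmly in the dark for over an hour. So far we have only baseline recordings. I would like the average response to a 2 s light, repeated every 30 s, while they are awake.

Most people would simply flash the light and average. However, pigeons this comfortable close their eyes and doze, whichever instrument is recording. That probably shrinks the response, by an unknown amount, and rejecting sleepy trials could leave you very few.

Give them a reason to stay alert. With ethical approval, remove water the night before. During every light, pump about 0.2 ml into a cup at the beak tip and pump it out after 1 s. Require no response, and return free water afterward.

Clamp the post rigidly, leaving the lower jaw free. Drinking should then barely move the head, but Doppler signals are sensitive to tissue motion, so inspect pilot frames taken during sips. Log drinking with a piezoelectric sensor under the jaw, and look for sleep or satiety if it stops.

Reward recruits many brain areas, so restrict your measurement to the primary visual Wulst, located in a separate run. Report the average as a response to light plus water. Regression cannot divide events that always coincide, so a purely visual claim needs light-only and water-only probes with an eye camera.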